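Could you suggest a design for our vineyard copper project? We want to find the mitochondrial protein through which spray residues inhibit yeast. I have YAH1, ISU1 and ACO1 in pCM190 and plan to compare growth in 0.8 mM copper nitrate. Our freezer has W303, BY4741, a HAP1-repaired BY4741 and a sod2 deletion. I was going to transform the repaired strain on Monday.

The repaired strain would be most people's first choice, but functional Hap1 can hide ferredoxin's protection against copper. Transform ordinary BY4741, whose mild defect lets that benefit show. Adjust copper until vector controls grow slowly, then compare rates as ln(2)/doubling time. Leave the sod2 mutant frozen, because extra ferredoxin can make it more sensitive.

Use the repaired strain afterward to check background dependence, for which evidence is still narrow. Don't discard hits that vanish there. To confirm them in W303, expose partial loss-of-function mutants to copper that scarcely slows their parent.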